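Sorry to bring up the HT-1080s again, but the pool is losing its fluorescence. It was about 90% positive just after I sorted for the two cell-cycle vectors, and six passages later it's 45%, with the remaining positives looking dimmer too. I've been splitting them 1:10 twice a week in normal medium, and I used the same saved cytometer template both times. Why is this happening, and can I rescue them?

Your best bet is transgene silencing, since the remaining positives are dimming as well as becoming rarer. Overgrowth probably contributes: the initial 10% of negatives need only about a 20% growth advantage to get you here in six passages, and dim cells can outgrow bright ones too. You can very likely rescue the pool by sorting again, but it will drift back unless you maintain it differently.

Freeze some now, then check the maps for resistance markers. If present, restore selection for both vectors. Typical ranges are 0.5 to 2 µg/mL puromycin, 5 to 10 µg/mL blasticidin or 400 to 800 µg/mL G418, confirmed by a kill curve on parentals. A shared marker won't hold both vectors, and one on a separate promoter can stay active while the reporter fades.

Before sorting, rerun the cells at about 50% confluence alongside your earliest post-sort vial, if you have one. Cell-cycle reporters vary with density, and a saved template doesn't correct for laser drift. Look at each color separately to see whether one vector is responsible.

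To distinguish the causes, give one well 1 to 2 mM sodium butyrate for 24 hours. Negatives regaining fluorescence supports silencing, although butyrate also enriches G1, so more G1 signal alone proves little. Vector qPCR on sorted negatives is firmer: retained DNA suggests silencing, while its absence means cells lacking the vector took over. If these were transfected without selection, plasmid loss becomes the main suspect and you need stable integration.

For the rescue, sort moderately bright cells from the earliest material, gating on the phase when both reporters are on, if there is one. Bank ten or more vials within two or three passages and return to them every few weeks. Deposit single cells into two 96-well plates at the same sort, so you can screen for stable clones as insurance. If those fade too, rebuild with EF1α or CAG and a UCOE, particularly if you're currently using CMV.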